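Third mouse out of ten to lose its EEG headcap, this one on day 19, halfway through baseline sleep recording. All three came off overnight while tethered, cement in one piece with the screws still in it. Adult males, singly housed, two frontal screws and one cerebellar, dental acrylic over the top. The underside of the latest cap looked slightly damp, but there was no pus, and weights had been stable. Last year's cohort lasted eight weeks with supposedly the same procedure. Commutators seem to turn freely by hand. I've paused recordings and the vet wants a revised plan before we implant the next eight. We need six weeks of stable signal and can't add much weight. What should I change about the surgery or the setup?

I'd switch to an adhesive cement base on a thoroughly dry skull and add a fourth screw. Screws leaving with the cap mean the attachment to bone failed, with the tether probably finishing the job. These are the likely causes, in order:

- The seal is poor. Plain acrylic barely bonds to bone, and dampness suggests fluid crept underneath. Remove all periosteum, stop any bleeding, then score and dry the skull. Apply a thin layer of C&B Metabond or Super-Bond before the acrylic, keeping both off muscle and skin.
- The screws are loosening. Drill heat and oversized holes can cause failure weeks later. Use a fresh, undersized bit in short bursts with saline cooling, and avoid stripping the threads. Put the extra screw in parietal bone to spread the load, offsetting its weight with less acrylic.
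- The tether is pulling. A commutator that turns by hand can still be too stiff for a mouse, so check that the cable turns it before twisting. Counterbalance the cable, keep the connector low and remove anything it can snag on.
- Low-grade infection is softening the bone, which can happen without pus or weight loss. Sterilize the screws and review asepsis with the vet.

To tell these apart, have the vet examine the latest skull. Firm bone under a cleanly detached cap suggests poor bonding, enlarged holes suggest loosening, and soft or discolored bone warrants culture. Fresh fractures point to the tether. Also compare the surgeon, bits, screws, cement age and cables with last year's, and have last year's surgeon watch an implant.

Allow 10 to 14 days of recovery, then three days of tether habituation with overnight video. Check daily for rocking, moisture or growing movement artifact, with agreed criteria for untethering and humane endpoints, and inspect the remaining seven now.

If time allows, implant three first and follow them past four weeks. Should caps still loosen, record in 48 to 72 hour blocks with untethered breaks.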